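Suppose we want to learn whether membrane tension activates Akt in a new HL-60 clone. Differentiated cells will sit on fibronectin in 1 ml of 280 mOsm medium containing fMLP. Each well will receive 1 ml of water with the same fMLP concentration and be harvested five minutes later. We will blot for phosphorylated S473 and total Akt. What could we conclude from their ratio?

A flat ratio would be misread as showing that Akt ignores tension, when tension may never have risen.

Solute is conserved on dilution, so C₀V = C(V + W), where V is the starting volume and C₀ its osmolarity. Reaching C takes water W = V(C₀/C − 1). Here, 1 ml gives 140 mOsm and 3 ml gives 70.

That equation says nothing about the membrane. A tether pulled from it resists with force F = 2π√(2BT), so apparent tension is T = F²/(8π²B), with bending rigidity B assumed fixed at 2.7 × 10⁻¹⁹ J. In attached, stimulated HL-60 cells, 140 mOsm spares polarity and produces no detectable force increase. At 70, polarity disappears and force rises about 1.5-fold, roughly doubling tension.

The blot cannot supply F, since Rictor knockdown blocks the Akt response while tension still rises. Findings also vary by laboratory. Therefore pull tethers before, immediately after and five minutes after each dilution and an isotonic addition. Blot at the mildest dose that increases force, and confirm with 40% radial stretch against cells plated on pre-stretched PDMS.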